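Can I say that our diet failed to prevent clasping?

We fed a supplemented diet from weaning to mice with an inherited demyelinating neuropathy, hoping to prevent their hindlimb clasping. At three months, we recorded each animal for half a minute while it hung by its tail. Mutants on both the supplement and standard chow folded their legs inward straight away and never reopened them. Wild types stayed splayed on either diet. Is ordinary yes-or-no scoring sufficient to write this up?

The telling detail is that your supplemented mutants folded their legs straight away. The sign you hoped to prevent is plainly present, so yes-or-no scoring is sufficient.

Half a minute becomes misleading when treated animals appear normal. A remaining mild deficit may only show as slow closure several minutes in. In that case, you would record six uninterrupted minutes and measure the hindlimb angle at 1–2 and 4–5 minutes before claiming that the sign had gone. You have no apparent recovery to verify, and a longer suspension would be needless stress.

Ask a colleague who is unaware of diet and genotype to score the existing recordings by one fixed definition. Count each animal once, and report the fraction clasping in every group, together with the test duration. You can then state that the supplement did not prevent immediate clasping at three months.

Keep the claim that narrow. Persistent clasping does not rule out a smaller benefit to the nerves, which you would assess with nerve conduction and rotarod performance.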